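A hasty reader takes every fluorescent band on a protease-probe gel for enzyme activity. Yet in serum-grown cells, unquenched Cy5 probes for cathepsins also label albumin, even with their reactive group disabled. Nobody knows why that label survives the gel, but a probe-free lane cannot expose it.

Similarly, a shortened form of the ligase HUWE1 can build ubiquitin chains when given a carrier protein that cannot carry ubiquitin. Omit the carrier and the chains vanish, so it looks active. In both cases, removing a whole reagent hides what it does without its chemistry.

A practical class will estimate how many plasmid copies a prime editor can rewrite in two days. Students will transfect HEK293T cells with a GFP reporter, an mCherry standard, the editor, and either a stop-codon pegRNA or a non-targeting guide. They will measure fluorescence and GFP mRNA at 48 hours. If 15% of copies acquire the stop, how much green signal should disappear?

The control withholds both an agent's arrival and its action. Such comparisons assign everything that arrival does to the action being tested.

| Part | Probe | Carrier | Class |
|---|---|---|---|
| Tested action | Reacting with protease | Passing ubiquitin | Writing a stop |
| Also withheld | Contact with albumin | Physical presence | Nickase at the gene |
| Matched control | Unreactive probe | Dead carrier | Targeted nickase alone |

Expect the loss to tend to exceed 15%. A hypothetical 20% background would leave 0.85 × 0.80 of the signal, a 32% loss.

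A targeted nickase can lower reporter protein without editing or reducing mRNA, by an unknown route, so flat RT-qPCR offers no reassurance. Unlike albumin, this background has no separate band to ignore. Measure it in a third group given the same pegRNA and Cas9 H840A nickase lacking reverse transcriptase. Collect DNA alongside the fluorescence readings, deep-sequence the target, and report efficiency as exact intended edits divided by all aligned reads.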